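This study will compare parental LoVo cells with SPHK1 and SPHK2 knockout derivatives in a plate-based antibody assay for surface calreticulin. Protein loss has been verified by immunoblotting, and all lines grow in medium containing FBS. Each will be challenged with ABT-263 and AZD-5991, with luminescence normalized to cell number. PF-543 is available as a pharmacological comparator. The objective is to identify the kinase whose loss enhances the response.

**Primary condition.** Isoform assignment will rest on treatments in 5% delipidated FBS. Deleting a kinase does not remove the sphingosine-1-phosphate (S1P) supplied by serum, which can act on receptors or enter cells. In ordinary FBS, both a verified SPHK1 knockout and selective PF-543 doses could therefore appear ineffective, wrongly directing attention to SphK2.

**Procedure.**

1. All lines will spend 24 hours in complete medium before being rinsed and transferred to delipidated or ordinary FBS, lot-matched where possible.
2. A submaximal challenge will be established separately for each serum, because delipidation can increase sensitivity. Range finding in delipidated medium will begin at 0.25 µM ABT-263 and 0.125 µM AZD-5991.
3. Challenged and unchallenged wells will receive vehicle or a PF-543 series concurrently for 20–24 hours. The principal dose will be 100 nM, and 5 µM will be classed as nonselective.
4. Drug enhancement will equal signal with challenge plus inhibitor divided by signal with challenge alone, within each line and serum. Challenged knockouts will likewise be compared with challenged parental cells in the same serum.

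**Interpretation.** Nanomolar enhancement in parental cells in delipidated medium, mirrored by SPHK1 deletion, will support loss of SphK1 activity as sufficient there. A persistent micromolar requirement after lipid removal, with SphK1 inhibition confirmed, will favor SphK2 or off-target activity, which the SPHK2 knockout will help distinguish. A micromolar response in ordinary FBS alone will yield no assignment. Micromolar ABC294640 will not be used to discriminate, since it also engages SphK1.

**Verification and scope.** The masking hypothesis has only indirect support from a single cell line. Delipidation also depletes other lipids and may shift free drug concentrations. We will quantify S1P in ordinary medium and add that amount, bound to albumin, to delipidated wells. Loss of enhancement would support masking. Conclusions will not be extended to S1P-rich settings in vivo.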